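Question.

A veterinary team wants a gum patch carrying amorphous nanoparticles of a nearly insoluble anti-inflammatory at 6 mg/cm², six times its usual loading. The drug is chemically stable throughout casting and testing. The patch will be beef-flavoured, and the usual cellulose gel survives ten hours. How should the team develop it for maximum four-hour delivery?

Model answer. Degradation is the obvious worry, but the drug is stable under these conditions. What matters is the large increase in a hydrophobic ingredient, since such materials can become less effective as they become more concentrated. A greasy peptide can inhibit bacteria on agar at a low dose and fail at a high one, for unknown reasons. Here the response at risk is release, so development at the usual loading could select a patch that underdoses.

Amorphous curcumin nanoparticles in slow gels can release less absolute mass when loading rises, probably by precipitating internally. To see whether this drug does too, the team should measure released mass at 1 and 6 mg/cm² from the outset, in both the usual gel and a faster-disintegrating one, such as hydroxypropyl starch. It should choose on the high-load results and leave plasticizers and minor additives until later, since for curcumin the matrix change is what works.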